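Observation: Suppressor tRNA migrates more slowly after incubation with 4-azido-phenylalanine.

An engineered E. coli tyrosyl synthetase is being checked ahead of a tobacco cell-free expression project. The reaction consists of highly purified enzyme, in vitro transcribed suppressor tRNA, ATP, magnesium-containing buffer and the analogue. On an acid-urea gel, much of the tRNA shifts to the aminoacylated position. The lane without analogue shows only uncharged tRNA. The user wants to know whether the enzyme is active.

Interpretation: This is the expected result for active enzyme. Dependence on this analogue becomes ambiguous in BY-2 lysate, where host synthetases appear to charge the same tRNA and the added enzyme must outperform a synthetase-free reaction. This mixture contains no extract and only one synthetase, so that competing route is absent.

Action: Compare the lanes with and without analogue as usual. Subtract gel background, then divide the charged band's intensity by the sum of the charged and uncharged bands. Record the preparation as active in buffer and continue with the project.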